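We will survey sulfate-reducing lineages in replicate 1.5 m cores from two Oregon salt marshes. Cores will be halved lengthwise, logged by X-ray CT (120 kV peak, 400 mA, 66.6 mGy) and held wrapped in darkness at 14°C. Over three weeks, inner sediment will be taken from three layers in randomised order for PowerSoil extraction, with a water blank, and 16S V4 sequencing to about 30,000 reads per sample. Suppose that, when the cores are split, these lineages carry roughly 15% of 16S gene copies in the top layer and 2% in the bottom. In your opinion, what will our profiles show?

My first thought is whether the scan could kill cells or damage their DNA enough to skew the profiles. The tube settings sound large, but absorbed dose is what matters, and 66.6 mGy is tiny. Even radiation-sensitive bacteria generally need tens of grays for substantial killing, hundreds of times more. Lesions within a V4 target of about 250 bases would be vanishingly rare, and PCR does not need living cells anyway, so I can dismiss this.

Storage deserves more thought, because splitting admits oxygen and 14°C allows metabolism. However, oxygen typically penetrates only millimetres into wet, organic-rich mud, and you are sampling the interior of wrapped halves. Root channels could admit some air, and sulfate could run down locally, but the temperature is near field conditions, these communities generally turn over slowly, and DNA lingers after cells become inactive. Erasing the contrast would take a severalfold collapse at the top or bloom at the bottom. Modest drift is much likelier, and randomised sampling keeps it from lining up with depth.

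I expect your profiles to show a clear decline with depth, with sulfate-reducing lineages near 15% of reads at the top and 2% at the bottom, or roughly 4,500 and 600 reads out of 30,000. Ordinary extraction and primer biases may shift the exact percentages, but the roughly sevenfold contrast should remain evident across cores. The middle layer is plausibly intermediate, though those two figures do not fix it.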